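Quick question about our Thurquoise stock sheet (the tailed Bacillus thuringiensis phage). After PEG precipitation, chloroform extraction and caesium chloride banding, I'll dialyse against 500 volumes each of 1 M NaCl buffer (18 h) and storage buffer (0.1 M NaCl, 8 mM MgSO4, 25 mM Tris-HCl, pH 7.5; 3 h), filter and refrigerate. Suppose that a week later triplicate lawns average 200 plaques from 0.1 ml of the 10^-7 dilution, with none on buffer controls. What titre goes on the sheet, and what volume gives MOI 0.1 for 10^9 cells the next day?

Let's start with what the plates count. We have 200 plaques from 0.1 ml, so the diluted sample holds 2,000 PFU/ml, and multiplying by 10^7 takes us back to the stock. The clean buffer controls tell us that the plaques came from the preparation.

Could leftover caesium inactivate the phage in the fridge and make that number stale? The band starts at roughly 4 M CsCl, and two 500-volume dialyses would lower that 250,000-fold at equilibrium, to about 16 µM. Even if the three-hour step is incomplete, we should have low millimolar levels at worst, which is negligible for a phage that has just survived molar CsCl. The 1 M NaCl step also softens the osmotic drop, and magnesium helps stabilise the particles.

More importantly, we titre after dialysis, filtration and a week of storage, so those losses are already counted. Even a steady tenfold decline over that week would cost only about 28% in one more day, and we have no reason to expect anything that fast.

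So we write 2 × 10^10 PFU/ml on the sheet, with the assay date and host. For 10^9 cells at MOI 0.1 we need 10^8 PFU, which is 5 µl of stock, or 50 µl of a fresh tenfold dilution.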